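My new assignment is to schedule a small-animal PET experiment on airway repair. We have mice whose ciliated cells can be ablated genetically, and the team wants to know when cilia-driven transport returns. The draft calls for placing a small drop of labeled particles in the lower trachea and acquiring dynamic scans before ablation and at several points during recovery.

The natural first choice is to rescan the same anesthetized mice each week. But I might then announce recovery before any cilia return. Breathing can support about half of normal clearance without ciliated cells, and around 80% with cilia that cannot beat. Subtracting the first post-ablation scan won't help, because airflow's contribution shrinks when cilia work again.

I therefore need separate terminal cohorts, each with uninjured controls. I'll give a ketamine/xylazine overdose, verify death and deposit tracer straight away near the bifurcation. The airways stay intact, and the scanner bed must hold the body level at 37°C. I'll start acquiring within about 30 seconds and continue for 15 minutes.

From decay-corrected counts, I'll fit the initial slope of percent cleared and report 100 × injured slope/control slope for each date. I won't equate that percentage with the proportion of cilia restored.

Since experience elsewhere is mixed, I'll first check on our scanner that healthy mice retain most clearance after death and freshly ablated mice have almost none. Live scans can separately describe total clearance.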